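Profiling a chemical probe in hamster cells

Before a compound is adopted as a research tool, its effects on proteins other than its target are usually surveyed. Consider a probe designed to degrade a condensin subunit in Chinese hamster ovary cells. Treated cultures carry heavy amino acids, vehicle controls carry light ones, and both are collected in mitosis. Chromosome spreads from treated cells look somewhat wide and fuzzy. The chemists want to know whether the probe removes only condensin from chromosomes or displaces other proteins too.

The fuzzy spreads are what a chromosome biologist would notice. Chromosomes with disturbed architecture may also withstand lysis and centrifugation poorly, and condensin loss can cut their recovery by roughly half. If treated and control cells are combined before purification, the sturdier control chromosomes will be overrepresented, and a selective probe will seem to strip away nearly everything, including histones. Correcting to histone H4 at that stage may leave the profile uninterpretable, possibly because contaminants are scaled up along with the chromosomal proteins.

This expectation rests on chicken cells, in which fragility is inferred rather than directly measured. For hamster cells, first compare DNA recovered per mitotic cell and run micrococcal nuclease ladders. Similar yields permit early mixing. A lower yield with preserved nucleosome spacing calls for the following procedure.

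1. Adjust the exposure so that about 80% of harvested cells are mitotic, even if degradation is incomplete. This limits contamination by nuclei.
2. Grow additional treated cells, and keep treated and vehicle samples apart throughout isolation, using identical buffers and gradients. Pool about three isolations of each.
3. Quantify DNA in both purified pools with PicoGreen before SDS buffer is added, diluting into the linear range.
4. Unite equal masses of DNA and handle them together from this point. For a target of 10 micrograms each, pools at 50 and 100 micrograms per milliliter contribute 200 and 100 microliters, respectively.
5. Inspect the treated/control ratio R, which here is heavy/light. All core histones should lie near one. A remaining imbalance requires a repeat DNA assay and consideration of a true effect on histones.
6. With balance established, express each result as log2(R_protein/R_H4).

A selective probe should lower condensin subunits while leaving most proteins near zero. Slight shifts count only if independent pools reproduce them, since each isolation contributes its own error. The most damaged chromosomes may be absent from the sample altogether, so important effects should also be examined by imaging intact treated cells.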